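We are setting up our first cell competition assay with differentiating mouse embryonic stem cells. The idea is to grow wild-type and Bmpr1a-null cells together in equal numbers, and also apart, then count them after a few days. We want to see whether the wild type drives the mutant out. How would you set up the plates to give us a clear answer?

Most people would first pack the wells to make the cells compete harder. With this pair, crowding reduces elimination and can conceal it. Begin instead with 40,000 cells per genotype in a 12-well plate's wells. Laboratories get differing results, so compare half, double and quadruple that number too, always alongside monocultures of the same total. On days three and four, divide the mutant's fold increase in company by its fold increase alone. Values below one indicate elimination. Adopt a density that gives a clearly low value while the separate cultures remain healthy.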